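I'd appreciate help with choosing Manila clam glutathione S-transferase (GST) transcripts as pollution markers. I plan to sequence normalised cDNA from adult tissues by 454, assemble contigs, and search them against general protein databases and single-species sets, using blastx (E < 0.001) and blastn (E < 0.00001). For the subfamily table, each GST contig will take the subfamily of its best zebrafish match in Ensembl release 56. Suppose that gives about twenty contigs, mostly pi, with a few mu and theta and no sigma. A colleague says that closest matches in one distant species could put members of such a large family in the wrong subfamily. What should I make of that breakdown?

Your method can only return subfamilies present in the zebrafish set, so the first thing to compare is the two animals' repertoires. Zebrafish has pi, mu, theta and several other classes, but lacks a recognised counterpart of the sigma GSTs that are common, and often duplicated, in molluscs. Your table would therefore show no sigma however many the clam expressed.

Would those contigs simply go unassigned? Probably not. As rough figures, GSTs of the same class share 40 to 60% amino acid identity across distant animals, whereas related classes share 25 to 30%. A true pi will usually find zebrafish pi comfortably. But over about 200 residues, even the weaker match can pass E < 0.001, so a sigma contig with no proper counterpart takes the next best label. Sigma is structurally close to pi, mu and alpha, making pi a likely destination. Only five or six such contigs among twenty could overturn the apparent pi majority, and that is quite plausible for a bivalve. A stricter cutoff would discard them without identifying them.

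The counts have a separate limitation. A 454 read of a few hundred bases covers only part of a roughly 650-base coding sequence, so fragments and alleles can turn one gene into several contigs. Normalisation also flattens abundance, so these numbers measure neither gene number nor expression reliably.

Your colleague is right here. I would read the missing sigma as an artefact of the reference, and the pi group as probably a mixture of real pi and mislabelled sigma. Check your general database hits and class-specific domain profiles, then build a protein tree with mollusc and other invertebrate GSTs covering sigma, pi, mu, alpha, theta, omega, zeta and rho. Merge redundant contigs and leave short, ambiguous ones unclassified. Choose candidates from that revised table, and test their induction by qPCR in exposed and control clams.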